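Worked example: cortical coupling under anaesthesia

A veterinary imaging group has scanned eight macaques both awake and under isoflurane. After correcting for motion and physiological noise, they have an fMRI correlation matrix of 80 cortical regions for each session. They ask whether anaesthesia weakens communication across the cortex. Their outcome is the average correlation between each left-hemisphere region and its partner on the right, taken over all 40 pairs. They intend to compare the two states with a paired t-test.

A coarse atlas and a contrast between brain states call for extra care when the outcome is the range of a connectivity gradient. That quantity is obtained by thresholding the matrix, converting it to affinities and embedding it. The common choices of 10% density and normalized angle can conceal a state difference that a cosine kernel or a denser matrix would reveal, so such analyses need planned variation of both.

Here the outcome is read directly from the correlation matrix. Every left-right pair contributes, however weak its correlation, and no kernel or embedding is involved. There is consequently no density or kernel to vary, and the intended test is appropriate.

Apply the Fisher transformation, z = arctanh(r), to the 40 correlations and average them within each session. Subtract the awake value from the anaesthetised value for each animal, and inspect the eight differences for outliers or marked skew. Divide their mean by its standard error to obtain t with seven degrees of freedom. Report the mean change and its confidence interval alongside the test.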